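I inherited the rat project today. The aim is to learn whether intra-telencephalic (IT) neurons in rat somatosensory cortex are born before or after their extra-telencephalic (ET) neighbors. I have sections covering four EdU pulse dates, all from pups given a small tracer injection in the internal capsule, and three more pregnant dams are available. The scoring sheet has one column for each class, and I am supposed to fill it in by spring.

What would justify a mark in the IT column? An empty cell body won't. In mice, small capsule injections mostly catch E13.5-born neurons and miss an earlier, non-callosal cohort. If rats are similar, scoring by elimination would turn my oldest neurons into IT cells and could flip the answer.

I need to label IT cells directly, by saturating the corpus callosum before their temporary axons are pruned. The mouse recipe uses 0.5% fluorescent cholera toxin B at P5, about 460 nl at each of two sites, with the opposite hemisphere read at P10. I can't assume those settings transfer. I'll pilot age, volume and coordinates, looking for tracer confined to the tract at two hours and, later, in most upper-layer and layer 5A neurons. A second color in the capsule should barely overlap with it.

Then, for each layer and pulse date, I'll divide callosally labeled EdU neurons by all excitatory EdU neurons. The sheet also needs a third column for cells with neither tracer, which I'll stain for TLE4.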